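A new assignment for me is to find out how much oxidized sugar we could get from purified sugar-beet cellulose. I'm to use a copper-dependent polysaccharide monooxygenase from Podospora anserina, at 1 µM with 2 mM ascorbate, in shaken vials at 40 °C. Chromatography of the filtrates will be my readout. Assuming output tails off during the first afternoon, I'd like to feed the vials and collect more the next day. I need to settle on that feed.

A level product trace cannot tell me which ingredient is missing. With mgLPMO10 and ScLPMO10C, bacterial counterparts acting on microcrystalline cellulose at 50 °C with 1 mM ascorbate, it is functional enzyme. Replacing that works, replacing ascorbate doesn't, and replacing both is worse than enzyme only. If that carries over to beet cellulose and my protein, a complete refill would squander enzyme.

After two unchanged readings, I'll portion the stirred slurry into replicates receiving buffer, 1 µM enzyme, 2 mM ascorbate or both, all volume-matched. Some 20 hours later I'll filter and compare oxidized sugar gains above buffer. One ingredient suffices if it revives production and does no worse than two. If two do best, I'll use two. No response means checking substrate, oxygen, pH, temperature and protein stock.

My benchmate asks, "Why do those bacterial enzymes quit, and does your plan hang on the reason?"

Probably they oxidize themselves, and extra ascorbate might aggravate that through hydrogen peroxide. My comparison measures which feed works regardless of mechanism, so I'll run it on the first vial that levels off.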